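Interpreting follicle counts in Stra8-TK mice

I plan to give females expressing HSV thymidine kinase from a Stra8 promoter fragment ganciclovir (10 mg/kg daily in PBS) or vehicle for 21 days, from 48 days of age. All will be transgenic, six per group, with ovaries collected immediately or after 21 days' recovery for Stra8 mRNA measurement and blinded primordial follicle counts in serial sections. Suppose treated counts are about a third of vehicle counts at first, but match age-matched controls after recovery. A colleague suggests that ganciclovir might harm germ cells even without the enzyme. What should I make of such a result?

Let's imagine we reached the wrong conclusion and trace it back. Every mouse carries the transgene, so vehicle controls cannot reveal enzyme-independent toxicity. Ganciclovir can harm dividing germ cells, notably in the testis, but it acts mainly through DNA replication. Primordial oocytes are arrested and their granulosa cells are largely quiescent. Killing two-thirds of them at 10 mg/kg without the kinase is unlikely, and would not explain the rebound.

Could controls simply decline to meet the treated group? They would need to lose two-thirds of their reserve in three weeks, far beyond normal attrition, and our counts would show it.

The other blind spot is that we count recognisable follicles in different mice at each time. Temporarily altered morphology could look like loss and replacement, although it would have to hide most follicles. Oocyte marker staining would check that.

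We can reasonably read this as a reversible fall in countable primordial follicles, probably dependent on the kinase. Your colleague's explanation is unlikely, and drug-treated wild-type littermates would settle it. The rebound is compatible with replenishment, but claiming new oocytes in adults would require lineage tracing, which neither counts nor Stra8 mRNA can replace.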